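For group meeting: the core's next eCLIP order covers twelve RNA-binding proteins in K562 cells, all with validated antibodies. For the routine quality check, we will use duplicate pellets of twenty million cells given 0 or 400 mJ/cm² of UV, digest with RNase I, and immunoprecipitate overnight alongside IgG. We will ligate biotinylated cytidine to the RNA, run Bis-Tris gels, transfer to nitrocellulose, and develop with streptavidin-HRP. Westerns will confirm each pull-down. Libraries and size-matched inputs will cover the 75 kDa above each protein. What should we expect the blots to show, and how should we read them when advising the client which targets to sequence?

A good target should give us a UV-dependent smear starting near the protein's size and extending upward, with little in the IgG or unirradiated lanes. Intensities will probably vary widely across the twelve, since abundance, antibody recovery and crosslinking efficiency all contribute.

Is there anything here that the method wasn't built for? We have K562 cells, the usual UV dose and cell number, and validated antibodies against RNA-binding proteins, so we are on its home ground. Streptavidin can detect naturally biotinylated proteins, but these should form sharp bands that also appear without UV. Free RNA is poorly retained on nitrocellulose, and any that persists should likewise show in the unirradiated lane. A general labelling failure would blank the whole batch, which would be hard to mistake for twelve poor targets.

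The ambiguity we can't fully remove is that the label reports RNA on any protein in the lane. A crosslinked partner could come down with our target, depend on UV and be absent from IgG, while the western still looks perfect. Stringent washes reduce that risk, and smear position helps, although a similarly sized partner could escape notice. That limits how firmly we attribute the signal, but seems too weak a reason to add conditions for all twelve. We should also be slow to reject faint lanes, because proteins that crosslink poorly can still yield useful libraries.

We will run the check as planned. We recommend sequencing where both replicates show a successful pull-down and UV-dependent signal above IgG in the 75 kDa window, describing faint but clean targets as at greater risk of low library complexity. We advise holding those with a failed western, no signal above controls, or a dominant smear starting well away from the target's size. For those that proceed, reproducible enrichment over size-matched input will be the evidence for binding sites.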